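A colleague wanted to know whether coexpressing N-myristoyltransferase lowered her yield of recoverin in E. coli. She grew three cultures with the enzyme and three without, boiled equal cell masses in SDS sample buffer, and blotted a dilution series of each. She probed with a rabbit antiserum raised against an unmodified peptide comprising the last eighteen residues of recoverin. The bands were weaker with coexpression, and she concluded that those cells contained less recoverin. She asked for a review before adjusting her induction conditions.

Her reading is reasonable, and ordinary densitometry is the right way to finish the job.

A comparison like this can mislead when the serum was raised against an unmodified peptide at or near the N-terminus. Such a serum may barely detect the myristoylated protein, even after SDS treatment and even if the peptide omitted the modified glycine. A weak band could then reflect successful modification instead of poor yield.

Her immunogen, however, came from the C-terminus. Recoverin is about two hundred residues long, so the epitopes on the denatured chain lie far from the myristate on Gly2. Both forms should be detected equally, and she does not need separate modified and unmodified standards to calibrate this serum.

She should complete the analysis as follows.

1. Inspect a total-protein stain for even loading and transfer, since a fault in either can weaken a band.
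2. Choose an unsaturated exposure, and use dilutions over which signal rises in proportion to the amount loaded.
3. Measure each recoverin band and subtract the local background. If the two forms run as a close doublet, include both bands.
4. Divide each value by the total-protein signal in its lane.
5. Average the usable dilutions to obtain one value per culture, because the cultures are the independent replicates.
6. Divide the mean with the transferase by the mean without it, and report that ratio along with the variation among cultures.

If the decrease is clear against that variation, she can report that the coexpressing cells contain less recoverin and go on to adjust induction. The blot measures total recoverin. Should she also want to know whether the product is myristoylated, she can look for a gain of 210 Da in its intact mass.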